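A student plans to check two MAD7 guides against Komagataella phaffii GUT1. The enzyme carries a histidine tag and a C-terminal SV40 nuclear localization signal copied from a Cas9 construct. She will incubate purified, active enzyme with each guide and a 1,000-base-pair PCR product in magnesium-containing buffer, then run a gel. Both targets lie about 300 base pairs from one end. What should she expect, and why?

Model answer: The enzyme bears a targeting signal borrowed from another protein. Such signals don't deliver every cargo equally, and an undelivered enzyme appears weak. Either this or a toxic excess in the nucleus may explain why, in living K. phaffii, MAD7 with SV40 can edit over tenfold less often than with the host's Set7 signal, and why signals and coding sequences should be screened together for work in cells.

That failure requires a boundary between enzyme and substrate. Here, purified protein and naked DNA share one solution, so nuclear import cannot limit cutting.

A functional guide should give fragments of about 300 and 700 base pairs, while a failed guide leaves the full-length band. She should use the SV40-tagged enzyme as planned and read the gel in the ordinary way.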